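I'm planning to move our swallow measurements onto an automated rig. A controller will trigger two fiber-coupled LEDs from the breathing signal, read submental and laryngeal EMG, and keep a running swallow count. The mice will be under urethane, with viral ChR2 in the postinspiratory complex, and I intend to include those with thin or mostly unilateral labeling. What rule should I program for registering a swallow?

The natural first attempt is a coincidence rule that adds one whenever both channels cross threshold. That would let the wrong events through. In mice with reduced, uneven expression, light can produce a two-muscle burst that peaks in the larynx first and stretches with the pulse. My controller would count it along with real swallows.

So I need it to store both envelopes, their peak times, the burst duration and the pulse length. It should calculate laryngeal peak time minus submental peak time and preserve the sign, since an absolute difference would erase the order. I'll filter both channels identically and confirm that swallows to 0.1 cc of oral water come out positive in a mouse that takes it.

I also can't run a single pulse setting. I'll shuffle 40, 80, 120, 160 and 200 ms pulses, 25 of each, and finalize the labels after the block. Positive-lag events that outlast short pulses and hold their duration will go into the swallow count. Negative-lag events that grow with the pulse will be exported separately as ambiguous.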